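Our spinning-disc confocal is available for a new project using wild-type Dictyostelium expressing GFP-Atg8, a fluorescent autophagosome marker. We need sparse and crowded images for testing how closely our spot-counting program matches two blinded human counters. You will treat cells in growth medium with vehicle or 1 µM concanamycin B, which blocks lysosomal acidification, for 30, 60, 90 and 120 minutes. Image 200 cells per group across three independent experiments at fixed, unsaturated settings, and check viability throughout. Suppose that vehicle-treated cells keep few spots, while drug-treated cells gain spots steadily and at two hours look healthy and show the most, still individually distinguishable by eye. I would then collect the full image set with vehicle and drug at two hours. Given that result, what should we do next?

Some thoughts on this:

These images have to supply few spots in one group and many countable spots in the other. Does it matter why the spots accumulate? Blocking acidification slows degradation and preserves GFP fluorescence that acid would otherwise quench, so the extra spots could include undigested autolysosomes as well as autophagosomes, and perhaps some aggregates. That would matter for a claim about autophagy rates. Here the program and the people are counting the same visible objects, so their identity does not affect the comparison.

Could crowding merge the spots until the human counts become meaningless? Swollen or clustered compartments could do that, but the stated result is that spots remain individually distinguishable at two hours. The steady rise also gives no hint that merging or cell damage has begun to reduce the count, and the cells look healthy, with viability checked throughout.

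What gets lost between the cell and the image? Spots may move, lie outside the focal plane or fade, and growth medium adds some background fluorescence. Yet both counters and the program receive the same pixels, so a spot missed by the microscope is missing for all three. Fixed, unsaturated settings keep bright neighbours from blending through clipping, and the pilot would already have shown that the contrast is adequate.

Might the treatment give the answer away? A counter could guess that a crowded cell received the drug, but that does not reveal its exact count or the program's output. Any other change in appearance that trips up the software is something this test ought to uncover. Two hundred cells per group across three experiments should also provide enough variation to judge agreement in both sparse and crowded images.

Given that result, I see no good reason to alter the plan, and I am confident the two-hour treatment suits this purpose. Collect the full image set with vehicle and 1 µM concanamycin B at two hours, and compare the program with the two blinded counters.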